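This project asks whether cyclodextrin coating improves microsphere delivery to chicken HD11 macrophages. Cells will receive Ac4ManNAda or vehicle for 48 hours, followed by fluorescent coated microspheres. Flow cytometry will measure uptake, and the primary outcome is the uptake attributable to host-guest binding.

We will estimate recognition within each labeled batch as coated minus uncoated microsphere uptake, confirmed by preblocking microspheres with amantadine. Labeled minus vehicle uptake could include activation: in RAW 264.7 cells, labeling alone (400 µM, 48 hours) elevates CD11b and produces lipopolysaccharide-like CD86 and F-actin levels without nitric oxide. Soluble adamantanes partly reproduce this, whereas ManNAc does not.

Because chicken cells may differ, we will measure activation without cyclodextrin after vehicle, Ac4ManNAda, amantadine and adamantanecarboxylic acid (up to 800 µM), fivefold ManNAc, dose-matched Ac4ManNAc, and lipopolysaccharide. Responses to free tags but not sugars will implicate adamantane.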